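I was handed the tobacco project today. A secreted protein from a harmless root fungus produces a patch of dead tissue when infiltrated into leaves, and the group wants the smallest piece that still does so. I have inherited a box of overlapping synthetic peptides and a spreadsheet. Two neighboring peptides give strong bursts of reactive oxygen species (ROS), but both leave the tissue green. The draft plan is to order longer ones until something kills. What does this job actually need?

A free peptide can trigger ROS without killing, even when the same segment kills attached to a carrier. Ordering longer peptides could therefore inflate my minimum. I will keep peptides for ROS and map death with purified, uncleaved His-tagged maltose-binding protein (MBP) fusions. I will use 1 µM, provided that comfortably exceeds the whole protein's half-maximal dose. A segment counts as inactive only if its intact fusion repeatedly resembles MBP alone while a longer fusion kills. The evidence covers just one protein family, so I will compare my core in both formats.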